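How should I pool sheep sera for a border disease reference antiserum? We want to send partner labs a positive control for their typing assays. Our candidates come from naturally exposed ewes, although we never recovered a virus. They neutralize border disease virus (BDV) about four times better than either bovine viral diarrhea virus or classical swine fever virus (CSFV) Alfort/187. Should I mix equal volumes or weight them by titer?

Have each serum tested against genotype 2 CSFV before pooling anything. Your donors could have met a CSFV-related ovine pestivirus, whose antibodies can favor BDV over genotype 1 strains like Alfort/187 while neutralizing genotype 2 far better than either. Every partner would then inherit a mislabeled control. Run Diepholz, Catalonia01 and ideally the ovine virus beside your existing strains. Pool only sera whose BDV titer is at least four times every other species' highest titer, and label them probable BDV. Take any result dominated by genotype 2 to the veterinary authority.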